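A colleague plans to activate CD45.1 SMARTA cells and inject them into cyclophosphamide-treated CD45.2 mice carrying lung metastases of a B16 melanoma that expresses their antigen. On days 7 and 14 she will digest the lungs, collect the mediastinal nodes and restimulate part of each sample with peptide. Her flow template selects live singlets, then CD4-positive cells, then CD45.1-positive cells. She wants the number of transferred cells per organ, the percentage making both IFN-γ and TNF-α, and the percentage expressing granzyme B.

She should gate on live CD45.1-positive cells first and look at CD4 only afterwards. A week after transfer in this model, a large fraction of donors are CD4-negative, more so in lung than in node. They co-produce cytokines less often at that point, and express granzymes more often at about two weeks. Her template would therefore give too few donors, too high a percentage of double producers and too low a granzyme percentage on day 14.

She should record the purity and CD4 staining of the injected cells, harvest without CD4 enrichment, and place the CD45.1 boundary using mice that receive no transfer. The CD4 split should come from unstimulated aliquots of each organ on each day.

Because enzymes sometimes strip CD4, she should also stain splenocytes with and without digestion. The negative donors should be confirmed as TCRβ-positive, peptide-responsive cells lacking CD8, B-cell, NK, myeloid and erythroid markers.

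With the gates reordered, the experiment can go ahead, with counts and function reported for total donors and for each subset.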